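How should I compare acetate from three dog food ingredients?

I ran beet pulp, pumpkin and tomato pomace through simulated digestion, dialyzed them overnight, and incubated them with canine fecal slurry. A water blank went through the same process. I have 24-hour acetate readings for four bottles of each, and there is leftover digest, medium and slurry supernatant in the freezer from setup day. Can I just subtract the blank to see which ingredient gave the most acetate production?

Best answer: That would credit the bacteria with any acetate you pipetted in. Digests can retain acids after dialysis, and your blank contains no ingredient, so it cannot account for them. A bottle could lose acetate all day and still finish above the blank.

You need a starting value for each ingredient, and your freezer can supply an estimate. Assay all three digests, the processed blank, the medium and the slurry supernatant. Multiply each concentration by that component's fraction of the bottle volume, then add the contributions for each mixture. Now calculate:

Ingredient effect = (ingredient end − ingredient start) − (blank end − blank start).

Report the starting values as estimates, along with the uncertainty across bottles. Evidence on how much acid survives dialysis is thin, so there is no standard amount to deduct. If your leftovers are unusable, a repeat preparation is a weaker substitute. Failing that, report final concentrations without a production ranking, and explain that carryover cannot be excluded.

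Next time, sample every bottle as soon as the slurry goes in.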